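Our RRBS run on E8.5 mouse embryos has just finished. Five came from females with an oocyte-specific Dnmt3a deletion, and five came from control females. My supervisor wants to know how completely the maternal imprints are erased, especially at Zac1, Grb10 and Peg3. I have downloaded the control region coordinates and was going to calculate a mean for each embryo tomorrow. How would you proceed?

Before taking means, view each locus with 1–2 kb on both sides, including any space between its listed intervals. Downloaded coordinates are approximate, and almost all the informative reads can fall just outside them. Follow the CpGs that are about half methylated in controls and nearly unmethylated across mutants. Bridge gaps showing this pattern, and move edges outward until it stops or coverage runs out. Then score every embryo over the same well-covered sites, significant or not, under both old and new coordinates. Verify consequential changes in separate embryos, because selecting boundaries here can exaggerate erasure.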